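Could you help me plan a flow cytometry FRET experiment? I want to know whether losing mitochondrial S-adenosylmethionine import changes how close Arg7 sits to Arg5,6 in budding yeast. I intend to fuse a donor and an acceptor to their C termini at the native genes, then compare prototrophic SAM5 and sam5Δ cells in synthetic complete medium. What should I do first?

Your signal will come from doubly tagged cells fed arginine, which would conceal faulty synthesis. In one background, sam5Δ cells tolerate a C-terminal epitope on Arg7 or Arg5,6 but need arginine with both. With SAM5 intact, Arg2 plus Arg5,6 fails. Fluorescent fusions may differ, so test yours.

For each genotype, wash two independent, verified double-tagged isolates alongside untagged, donor-only and acceptor-only cells. Spot tenfold dilutions on minimal plates with and without 1 mM arginine. Book the cytometer only when both isolates match their controls in both genotypes.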